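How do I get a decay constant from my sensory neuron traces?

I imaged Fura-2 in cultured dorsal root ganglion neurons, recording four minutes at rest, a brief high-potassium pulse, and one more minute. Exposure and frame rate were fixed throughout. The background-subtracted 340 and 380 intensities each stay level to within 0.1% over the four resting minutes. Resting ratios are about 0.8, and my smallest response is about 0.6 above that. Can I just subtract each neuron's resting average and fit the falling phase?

Best answer: Yes, that will work for these recordings.

The thing that can spoil it is unequal fading. Taking a ratio only cancels a loss that affects both wavelengths in the same proportion. Otherwise the resting ratio slides, making recovery look too fast if it slides down and too slow if it slides up. In that case you would fit an exponential D(t) to the pre-stimulus ratio, extrapolate it, and multiply each trace by D(0)/D(t). You would leave the last frames out of that fit, since calcium may still be high there.

Your channels, however, each stay within 0.1% for four of the five minutes. Even if they moved in opposite directions, the ratio would shift by only about 0.002 over the whole recording. That is negligible beside 0.6, so skip the correction and do the following.

1. Make sure the images are aligned, and extract each neuron's 340/380 ratio from the background-subtracted frames.

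2. Take the mean of its resting values. Discard any that lie more than two standard deviations away, recalculate the mean, and subtract it from the whole trace.

3. Find the peak height A and the time tp at which it occurs.

4. From tp onward, fit A·exp[−(t − tp)/τ], with time in seconds. Your decay time is τ, the rate constant is 1/τ, and the initial recovery rate is A/τ in ratio units per second.

5. Plot the residuals, because neurons do not always recover along a single exponential. If a cell levels off above rest, an added constant can describe that plateau.

Be wary of very long τ values from dim neurons, where noise can drive the fit. You also have only a minute of recovery, so any τ approaching that length will be poorly constrained.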